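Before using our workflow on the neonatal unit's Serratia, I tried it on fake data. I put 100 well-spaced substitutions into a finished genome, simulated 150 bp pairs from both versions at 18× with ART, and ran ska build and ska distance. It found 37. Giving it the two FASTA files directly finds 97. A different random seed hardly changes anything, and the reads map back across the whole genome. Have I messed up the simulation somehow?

Your simulation is probably fine, and the likeliest culprit is SKA's default minimum k-mer count, which is too high for 18×. Finding 97 from the FASTAs shows that the substitutions are detectable, while the mapping and second seed argue against missing regions or bad luck.

With FASTQ input, SKA2 by default needs to see a k-mer five times, and its strict filter requires every base in it to reach Q20. At k = 31, your 18× is only about 14× in k-mers. That would still be enough coverage, but if a scattered 3% of bases fall below Q20, only about 40% of k-mers pass, leaving 5 or 6×. A SNP must survive in both samples, so recovering 60% in each gives about 36 of your 100. Mapping tolerates those poor bases, which is why it looks normal.

Run ska cov on each read set to choose a cutoff, using the trough between the error and coverage peaks if that is lower than its suggestion. Rebuild from the same reads with that --min-count (probably 3) and --qual-filter middle, keeping k the same as in your FASTA run throughout. I'd expect roughly 90 SNPs or more and far fewer unshared k-mers in the ska distance output. If it's still well short, try a count of 2, watching for false SNPs, but avoid 1, which lets sequencing errors flood in.

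If that barely helps, check the actual depth with samtools coverage and the qualities with FastQC, since ART's instrument profile may be harsher than your sequencer. Then simulate at 60×. If that also fails, check that each line of your input list pairs the right two files. You can also assemble with Shovill and give SKA the contigs. The three SNPs missed even from FASTA probably lie in repeats.

Before running the neonatal isolates, test your chosen settings at 15, 20, 30 and 50×, including two independent read sets from the unchanged genome, which should give zero SNPs, or occasionally one at low depth. Confirm with a real isolate sequenced twice, rechecking the cutoff with ska cov, then set a minimum depth and aim for 50× routinely. Missed SNPs make isolates look closer than they are, so this could otherwise suggest transmission that never happened.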